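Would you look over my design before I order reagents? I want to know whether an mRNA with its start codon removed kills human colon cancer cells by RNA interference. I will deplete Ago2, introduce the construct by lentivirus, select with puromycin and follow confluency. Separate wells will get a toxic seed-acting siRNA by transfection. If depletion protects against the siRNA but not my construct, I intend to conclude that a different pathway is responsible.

Add a seed-acting shRNA, such as shL3, in your lentiviral backbone. In human colon cancer cells, hairpins expressed this way stay toxic after Ago2 loss while transfected siRNAs lose their toxicity, so the outcome you describe would not establish a different pathway.

Transfect 25 nM Ago2 or control siRNA pool. After 48 hours, transduce separate wells with your construct, empty vector, shL3 or scrambled shRNA, using an MOI of 3 for the hairpins. Blot for Ago2 at 96 hours from transfection. Select, reseed in quadruplicate and image every 4–6 hours.

Outcomes are not the same in every lab, so check your cells by making your transfected siRNA carry the shL3 guide, at 10 nM, and including seed mutants of both forms. Continued seed-dependent killing by the hairpin means that depletion cannot exclude RNAi.

Open the shL3 curves first, and expect them to stay low. In that event, describe an unrescued construct as undetermined. Propose a different pathway only if the shL3 cultures recover and yours do not.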